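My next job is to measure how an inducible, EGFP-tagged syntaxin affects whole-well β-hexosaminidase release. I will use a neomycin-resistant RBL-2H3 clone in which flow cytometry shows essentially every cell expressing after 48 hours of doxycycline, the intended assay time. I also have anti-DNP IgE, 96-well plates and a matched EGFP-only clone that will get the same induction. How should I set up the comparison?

Most people would ask whether doxycycline itself alters secretion, but the EGFP-only clone controls for that.

I notice that I'm judging a transgene by a pooled signal, which understates an effect whenever unmodified cells supply part of the output. After transient electroporation, half of an RBL-2H3 well may be ordinary secreting cells. I would then use a day of 0.6 mg/ml G418, starting at 24 hours, to approach 90% expression.

But dilution requires a pool of nonexpressing cells, and this clone has practically none. Its coverage is known cell by cell, at the very time I'll be measuring, so an enrichment step would have nothing to remove.

I'll grow both clones with and without doxycycline, sensitize equal numbers, and add antigen at 48 hours. Then I'll divide supernatant activity by supernatant plus lysate activity, with the usual unstimulated wells alongside.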